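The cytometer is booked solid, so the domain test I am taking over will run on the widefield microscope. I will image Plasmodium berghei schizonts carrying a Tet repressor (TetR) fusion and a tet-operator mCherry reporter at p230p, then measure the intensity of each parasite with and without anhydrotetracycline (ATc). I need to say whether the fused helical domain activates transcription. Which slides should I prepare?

A bright slide and a dark slide will not answer this. In these schizonts, TetR alone can give about as much fluorescence as a fusion that ATc shuts off, and using a camera changes nothing about that. The drug dislodges the whole protein, so darkness cannot single out my domain.

I need a cloned, single-copy TetR-only line with the same locus, driving promoter and reporter. I will image both lines untreated at identical settings in three independent experiments, and credit the domain only if its mean intensity significantly exceeds that of TetR alone.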